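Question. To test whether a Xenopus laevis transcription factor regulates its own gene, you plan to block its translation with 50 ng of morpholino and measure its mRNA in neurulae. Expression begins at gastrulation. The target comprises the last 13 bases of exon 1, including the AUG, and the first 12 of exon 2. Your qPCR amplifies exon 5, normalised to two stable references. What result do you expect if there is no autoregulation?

Model answer. Unequal RNA recovery is the common concern, but the references correct for it. The weaker assumption is that a reagent aimed at a late step leaves earlier steps alone. A sequence-specific binder can meet its target while that is still being processed, and so change the amount of the very intermediate being measured.

In this pre-mRNA, the two half-targets border intron 1. Binding there could keep the intron in, probably by hindering the spliceosome, and nonsense-mediated decay could then remove the transcript. The mRNA may therefore stay level, but it may also fall without any autoregulation, falsely suggesting that the factor activates its own gene.

A junction-spanning morpholino can cause retention with only about 12 consecutive bases paired, although how often is unknown. Before interpreting a fall, run RT-PCR from exon 1 to exon 2 at 50 ng. Accept a larger band only if it resists DNase, requires reverse transcriptase and exceeds that in control-injected siblings. Sequence it for premature stops, remembering that decay may keep it faint. Any replacement morpholino inside an internal exon could cause skipping instead, so test it with primers in the exons on either side.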